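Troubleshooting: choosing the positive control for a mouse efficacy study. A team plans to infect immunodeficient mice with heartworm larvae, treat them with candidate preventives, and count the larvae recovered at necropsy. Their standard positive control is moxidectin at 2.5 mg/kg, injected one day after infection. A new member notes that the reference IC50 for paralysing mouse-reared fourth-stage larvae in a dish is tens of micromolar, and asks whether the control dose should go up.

Keep the control at 2.5 mg/kg. Moxidectin given this soon after infection removes most larvae from mice, despite its weak paralysis of older, mouse-reared larvae in a dish.

Doses do need rethinking when a motility assay moves from cultured to host-reared larvae, because the moxidectin IC50 rises over a hundredfold and the old dilutions can miss the curve. Here, however, the drug goes into the animal on day one and the endpoint is larval recovery. Inject the usual dose on schedule and compare counts with vehicle-treated mice.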